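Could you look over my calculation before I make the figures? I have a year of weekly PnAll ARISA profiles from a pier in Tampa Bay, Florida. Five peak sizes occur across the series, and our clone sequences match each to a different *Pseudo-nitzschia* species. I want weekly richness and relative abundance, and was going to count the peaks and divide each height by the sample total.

Go ahead as planned. That calculation goes wrong in polar and subpolar water, where these primers pick up *Fragilariopsis oceanica* at 190 bp and unidentified products may belong to other cold-water genera. Your site is subtropical, and sequencing has already tied every peak to a separate species within the genus, so nothing needs excluding. Using a consistent detection cutoff, take the number of peaks as richness and each height over the summed heights as relative abundance. Label that axis as the share of amplified ITS1 copies, which may differ from the share of cells.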